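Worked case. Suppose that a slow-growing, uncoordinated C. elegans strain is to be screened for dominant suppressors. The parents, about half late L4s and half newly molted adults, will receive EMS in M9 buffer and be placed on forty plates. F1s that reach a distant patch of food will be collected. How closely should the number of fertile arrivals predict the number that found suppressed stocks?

Begin with the timing: mutagen is applied near the end of germline development, and selection acts on the very next generation. Because the step from lesion to mutation takes a variable number of divisions, it can spill over into that generation's embryos. The resulting animals may be genetically different in their somatic and reproductive cells.

Reaching the food demands working nerves and muscles, but founding a stock demands mutant gametes. Arrivals will therefore overestimate stocks, probably because some are mosaics. Most candidates from the adults will fail. The loss from L4s appears moderate, although the evidence is thinner.

The plan improves if the parents are treated at about L2. Hatch bleached eggs overnight without food so that no older animals remain. Since this strain is slow, the wild-type guide of 16–24 hours after feeding at 20°C may mislead. Watch a pilot plate for the pause in pumping and movement that marks the first molt, and treat once it ends. Accept an arrival as a suppressor only when its F2 includes animals that move well.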